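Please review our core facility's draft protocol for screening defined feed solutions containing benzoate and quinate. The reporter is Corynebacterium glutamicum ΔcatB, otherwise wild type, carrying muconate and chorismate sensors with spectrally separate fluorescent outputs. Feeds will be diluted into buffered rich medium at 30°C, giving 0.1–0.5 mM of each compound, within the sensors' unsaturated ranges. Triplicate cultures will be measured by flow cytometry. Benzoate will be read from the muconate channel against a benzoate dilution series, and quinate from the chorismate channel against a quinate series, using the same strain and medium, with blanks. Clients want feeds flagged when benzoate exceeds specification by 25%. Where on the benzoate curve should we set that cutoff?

The obvious cutoff is the signal at 1.25 times the diluted specification. That assumes benzoate gives the same signal alone as it does beside quinate, because the standards contain one compound and the feeds contain both.

Spectral separation deals with optical overlap, and saturation is excluded. Deleting catB makes benzoate accumulate as muconate by way of catechol. Could quinate add to that pool? It is degraded through dehydroshikimate to protocatechuate, whose branch joins the catechol branch downstream of the block. Reaching catechol would take a protocatechuate decarboxylase, which, as I recall, has to be engineered into this organism. Direct conversion therefore seems unlikely. Nor should 0.5 mM quinate change growth much in rich medium.

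Regulation is harder to dismiss. The sensor reports muconate that the cell has made, so its output depends on benzoate uptake and on induction of the converting enzymes. This otherwise wild-type strain will be actively metabolizing quinate through the neighboring branch of the same aromatic pathway, while also expressing a second reporter. Either could shift the muconate signal at a fixed benzoate concentration. I do not know the size or direction of that shift, but blanks and single-compound series cannot reveal it, and triplicates would all share it.

The margin is also narrow. Even with a proportional response, a 20% suppression makes a feed that is 25% over specification read as exactly on specification. A shallower curve would need less interference still, and an enhancement would flag good feeds.

I would first run benzoate at specification and at 1.25 times specification, each with zero, low, middle and high quinate spanning the working range. If the two levels separate and quinate has no effect, the 1.25-times signal is the cutoff. If quinate shifts it, the cutoff must come from standards matched to each feed's quinate, measured independently because the interference could run both ways. Until that comparison is made, I would not set a cutoff on the benzoate-only curve, as it carries a real risk of systematically misclassifying feeds.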